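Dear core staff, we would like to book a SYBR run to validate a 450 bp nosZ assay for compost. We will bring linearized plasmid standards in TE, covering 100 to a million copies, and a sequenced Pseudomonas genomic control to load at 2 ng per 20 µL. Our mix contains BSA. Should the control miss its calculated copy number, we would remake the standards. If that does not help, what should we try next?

Before booking, notice that your control and standards carry their targets in very different amounts of other material. When a measurement is sensitive to that background, preparing the reference again simply reproduces the error.

The control supplies 0.1 ng/µL of DNA, whereas even the highest standard supplies only picograms to the whole well. For products this long, very dilute DNA can amplify markedly worse. Adsorption and reduced molecular crowding are possible explanations, but neither is proven. The control would read high, perhaps tenfold, and so would DNA-rich compost extracts. With a normal-looking standard curve, you might wrongly blame the control.

If it does read high, we would try carrier DNA next, since BSA cannot be assumed to do that job. Check pUC19 against your primers, and prepare complete master mixes containing 0, 0.025, 0.05 and 0.1 ng/µL. Run high and low standards, the control, a compost extract and blanks in each. We will calculate efficiency from each well's own curve, and you should take the lowest dose that aligns them, probably near 0.05 ng/µL. Avoid going above 0.1, where apparent efficiencies often exceed 100%. Some mixes do not respond, so if no dose helps, repeat the pilot with another.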